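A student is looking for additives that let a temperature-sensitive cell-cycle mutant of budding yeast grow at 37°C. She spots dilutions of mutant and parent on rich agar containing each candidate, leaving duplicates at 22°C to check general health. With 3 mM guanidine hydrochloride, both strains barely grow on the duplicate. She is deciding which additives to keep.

**Should she reject guanidine?**

No. Its toxicity depends strongly on temperature. Wild type hardly notices 3 mM at 30°C and tolerates it at 37°C, yet may form no colonies near 22°C. Rescue remains possible, and she should judge it at 37°C, comparing both strains with and without the additive.

**How can she obtain a useful permissive control?**

She should use 30°C if the mutant permits, or else its warmest suitable temperature. There she should spot both strains on 0, 0.5, 1, 2 and 3 mM at the screen's own dilutions, looking for the highest dose that reliably yields separate colonies. Streaks can hide the inhibition that diluted cells suffer. Normal parental growth on the same batch at 30°C argues against bad plates. This pilot matters because the evidence is qualitative, covers few strains and defines no temperature cutoff.

**Guanidine inhibits Hsp104. Do her strains therefore need Hsp104 at 22°C?**

That does not follow, because guanidine has other effects. She would need to show that deleting HSP104 reproduces the defect on drug-free agar at 22°C.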